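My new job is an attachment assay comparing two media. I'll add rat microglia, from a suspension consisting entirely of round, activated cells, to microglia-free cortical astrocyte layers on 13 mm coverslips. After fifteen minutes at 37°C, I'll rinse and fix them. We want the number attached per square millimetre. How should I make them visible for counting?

Isolectin IB4 is the customary choice, though it means trusting one marker to find every cell. A marker that favours one form undercounts any mixture of forms. In established mixed cortical cultures, IB4 can show the round microglia while ramified ones sink into the astrocyte background, so totals there need Iba1 or CD11b.

For that to happen, I would need ramified microglia. The layers contribute none, the suspension contains none, and fifteen minutes is too short for the added cells to grow branched arbors. Every cell I need to count is of the kind IB4 stains brightly.

I'll use the lectin, then. I'll fix in 4% paraformaldehyde for 25 minutes, apply FITC-IB4 in calcium-containing buffer, and count the bright cells in ten random fields per coverslip at fixed settings.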